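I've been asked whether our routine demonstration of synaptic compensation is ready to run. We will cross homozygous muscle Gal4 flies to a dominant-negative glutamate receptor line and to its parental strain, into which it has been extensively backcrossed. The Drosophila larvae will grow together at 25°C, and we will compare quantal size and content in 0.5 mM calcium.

Genetic background is the usual objection, but the backcrossing covers that.

I am also using an expression system, and such machinery can create a phenotype if only one group bears it. Muscle Gal4 alone at 30°C can leave quanta 35–40% smaller and quantal content about 50% higher. Driverless animals are then a separate baseline, and requiring a difference from both can lose real effects. Heat can also prevent compensation for impaired receptors.

Our crosses, though, give every larva one driver copy at 25°C, where this receptor impairment is fully compensated. The driver's offset persists at that temperature, but both groups share it.

I'll approve the plan unchanged. I'll divide mean evoked amplitude by mean miniature amplitude at each junction and compare the two crosses, expecting smaller quanta, higher quantal content and similar evoked potentials.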